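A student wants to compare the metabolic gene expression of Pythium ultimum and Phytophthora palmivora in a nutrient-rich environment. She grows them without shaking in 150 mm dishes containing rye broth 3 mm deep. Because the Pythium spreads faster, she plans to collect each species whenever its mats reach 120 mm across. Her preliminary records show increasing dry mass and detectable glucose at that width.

Measure the free amino acids left in each dish, and let that result determine which mats are sequenced.

Question 1. How should she do this?

She should assay filtered, deproteinized broth and divide its concentration by that of uninoculated broth from the same batch. A pilot spanning 10–80% coverage shows when each species still has about half. She then harvests there, tests every dish, and keeps and reports well-matched cultures within a predetermined range. A range of 40–70% is defensible but untested, and earlier samples would help check it.

Question 2. Why is 120 mm probably too large, despite her records?

Coverage is (120/150)², or 64%. She should expect around half the amino acids to be gone by 20%, which is only 67 mm across. Mats keep gaining mass after the supply ends, possibly from reserves, and glucose does not indicate nitrogen.

Question 3. Would exhausting both cultures equally make the comparison fair?

No. One species may reorganize its nitrogen metabolism while the other barely responds, creating or concealing differences. She should pool younger mats if she needs more tissue.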